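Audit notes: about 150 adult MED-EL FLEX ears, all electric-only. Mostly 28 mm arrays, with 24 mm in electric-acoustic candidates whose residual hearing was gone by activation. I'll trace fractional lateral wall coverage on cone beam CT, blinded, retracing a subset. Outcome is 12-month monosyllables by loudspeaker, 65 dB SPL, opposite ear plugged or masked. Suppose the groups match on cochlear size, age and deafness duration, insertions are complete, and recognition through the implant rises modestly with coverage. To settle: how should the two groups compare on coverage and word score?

The 28 mm group should have clearly greater coverage and a modestly higher mean word score, with wide overlap between individual scores.

With complete insertions into similarly sized cochleae, coverage follows array length. For a lateral wall of roughly 35 mm, the extra 4 mm adds about 11 percentage points, from roughly 70% to 80%. Recognition rises only modestly with coverage, so the score difference will be small against the spread between patients and may miss statistical significance if there are few 24 mm ears.

The shorter arrays went to ears with better low-frequency hearing, so could that hearing lift their scores and hide the difference? It would have to be usable at the 12-month test, but it was gone by activation, and every ear is electric-only. The opposite ear is plugged or masked, so scores in both groups reflect hearing through the implant. I will keep both groups in the coverage analysis and report the two mean differences with confidence intervals.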